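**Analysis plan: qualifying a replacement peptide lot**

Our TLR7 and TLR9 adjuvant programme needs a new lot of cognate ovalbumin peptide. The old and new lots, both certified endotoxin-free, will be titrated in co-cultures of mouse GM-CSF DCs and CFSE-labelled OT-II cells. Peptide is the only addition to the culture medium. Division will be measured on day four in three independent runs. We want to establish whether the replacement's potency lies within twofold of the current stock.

We will fit percent divided against log peptide concentration and calculate relative potency in each run as old-lot EC50 divided by new-lot EC50. The replacement passes if the 90% confidence interval for the geometric mean ratio lies between 0.5 and 2.

When TLR7 or TLR9 agonists remain in such co-cultures, induced nitric oxide and prostaglandin E2 suppress proliferation, and estimating stimulation requires blocking both pathways. These wells receive no agonist, so that concern does not apply. We will therefore run the assay without inhibitors and interpret the curves directly.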